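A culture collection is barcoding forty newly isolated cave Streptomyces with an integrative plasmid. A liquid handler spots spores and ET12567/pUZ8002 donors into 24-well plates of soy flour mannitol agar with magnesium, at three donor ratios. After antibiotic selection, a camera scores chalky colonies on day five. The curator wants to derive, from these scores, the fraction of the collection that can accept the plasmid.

Every well holds the same agar, so the three ratios share one way to fail. A positive score requires transfer, establishment and recognition:

Expected count = viable recipients × P(transfer) × P(integration and outgrowth, given transfer) × P(recognition, given outgrowth).

Any factor near zero empties the well. The agar can push the middle terms' product to zero even when the isolate grows well, and adjusting ratios may recover nothing. Therefore, duplicate the array on casein starch agar, with 10 mM MgCl₂ in both media.

The donor also affects those terms. Unmethylated DNA helps only against recipients that restrict methylated DNA, so add S17-1, which can otherwise give over ten times more colonies.

Recognition fails when exconjugants arrive late or magnesium leaves them glossy and sporeless. Image for at least ten days, and restreak such colonies under selection without added magnesium or calcium.

Divide the isolates with PCR-confirmed integration in any condition by forty, and report that as a lower bound. These preferences are poorly mapped across strains, so record each isolate's best combination.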